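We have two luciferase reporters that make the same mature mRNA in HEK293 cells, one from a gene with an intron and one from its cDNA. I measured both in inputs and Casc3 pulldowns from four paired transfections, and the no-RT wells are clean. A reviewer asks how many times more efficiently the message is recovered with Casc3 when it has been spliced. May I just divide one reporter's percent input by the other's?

Yes, that ratio answers the reviewer. Trouble arises when an intronless RNA stands in for zero binding, since Casc3 and eIF4A3 can associate with such RNAs. Evidence differs among labs, so a claim of no binding would need your own control IP and depletion test. You are asking how much splicing increases recovery, and the cDNA reporter is the right baseline whether it is bound or not. Divide spliced by intronless percent input within each pair, take the geometric mean, calculate its confidence interval on the log scale, and call it the fold increase with splicing.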